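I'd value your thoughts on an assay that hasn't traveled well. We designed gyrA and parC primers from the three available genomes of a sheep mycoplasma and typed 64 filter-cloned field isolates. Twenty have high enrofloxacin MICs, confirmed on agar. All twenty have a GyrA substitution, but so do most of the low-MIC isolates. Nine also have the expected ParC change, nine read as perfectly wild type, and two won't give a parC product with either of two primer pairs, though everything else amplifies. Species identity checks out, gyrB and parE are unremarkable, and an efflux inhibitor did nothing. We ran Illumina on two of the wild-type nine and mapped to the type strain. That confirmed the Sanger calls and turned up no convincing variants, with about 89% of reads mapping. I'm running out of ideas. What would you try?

I'd assemble those two genomes de novo, using all the reads. My best bet is a divergent parC that both your primers and your mapping miss. The nine could carry it alongside the native gene, while in the two PCR failures it has replaced it. M. bovirhinis can have either arrangement, often with the Ser80 change only in the divergent copy, though your species may differ.

In order, I'd check for:

1. A second or recombinant parC. Search the assemblies with tblastn (genetic code 4) using ParC, ParE, GyrA and GyrB, keep divergent hits, and inspect each hit's resistance region, depth and flanks. Sequence both PCR failures too, since they may simply have primer mismatches hiding an ordinary mutation. If you find a new copy, design separate primers with 3′ ends on differences between the copies and screen all 64. Then check whether high MICs track a GyrA substitution plus a change in either copy.

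2. An overlooked target change. Compare MICs by exact GyrA substitution, and check all four genes for coverage gaps and filtered mixed calls. Doubled depth suggests a duplication, but a copy too divergent to map leaves depth normal.

3. A mismatch between the cultures tested and sequenced. Mycoplasmas clump, so mixtures can survive filter cloning. Grow a few isolates with enrofloxacin, then take the MIC and DNA from the same culture, keeping passage brief to limit new mutations.

The unmapped 11% could just be accessory genes or DNA from the medium, but the assemblies should tell you in an afternoon. If repeats break them up, add long reads. If nothing emerges, sequence all nine alongside their closest low-MIC relatives and compare gene content and variants.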